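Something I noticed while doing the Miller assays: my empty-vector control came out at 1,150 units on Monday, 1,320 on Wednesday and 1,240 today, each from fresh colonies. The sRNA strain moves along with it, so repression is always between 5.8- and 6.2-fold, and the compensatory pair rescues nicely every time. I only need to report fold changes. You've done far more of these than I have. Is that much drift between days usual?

Yes, that's entirely usual. Your controls are all within about 7% of their mean, which is good for Miller assays from fresh colonies on different days. Small differences in growth, permeabilization and assay temperature easily account for it, and they tend to affect the day's samples together. That's why your repression holds at about sixfold.

Keep calculating each fold change against the same day's empty-vector control, and report the mean and standard deviation of the three experiments, ideally with the individual points shown. If you need a statistical test, do it on the log ratios so that the pairing by day is preserved. It's also helpful to give the control's average activity, about 1,240 Miller units, in the legend.

With three independent repeats and consistent compensatory rescue, you can go ahead and make the figure.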